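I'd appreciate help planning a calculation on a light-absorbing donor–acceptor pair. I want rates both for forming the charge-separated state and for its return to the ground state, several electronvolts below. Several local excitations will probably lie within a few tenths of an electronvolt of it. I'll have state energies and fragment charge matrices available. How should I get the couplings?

Above all, compare two-state and multistate fragment charge difference for recombination itself. Those couplings can differ a hundredfold while separation changes modestly. The picture varies between labs, so your system needs checking.

For multistate values, diagonalize the donor-minus-acceptor charge matrix, including the ground state and every low-lying excitation. Carry the Hamiltonian into that basis, rediagonalize the neutral and charge-transfer blocks separately, and take the elements connecting them. Recheck with a few more states. If the schemes conflict, adopt the multistate values provisionally and report each resulting rate.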